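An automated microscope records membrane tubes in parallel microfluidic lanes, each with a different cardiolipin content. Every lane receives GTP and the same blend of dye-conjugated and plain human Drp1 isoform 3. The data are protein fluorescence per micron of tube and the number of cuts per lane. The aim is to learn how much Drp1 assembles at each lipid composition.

Ordinarily, cutting is taken to validate the blend, but plain Drp1 cuts by itself. Fluorescence is F = bL, where b is molecular brightness and L is bound probe. Cutting can therefore persist as L approaches zero.

So examine pure probe beside wild type, requiring tube binding and a GTPase ratio, with liposomes over without, well above one. Alexa 488 maleimide can erase stimulation. BODIPY-FL iodoacetamide may retain it but cause aggregation. GFP weakens Drp1 at both termini, although C-terminal mEGFP blended 1:1 is workable. Reports conflict, so verify your own choice.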